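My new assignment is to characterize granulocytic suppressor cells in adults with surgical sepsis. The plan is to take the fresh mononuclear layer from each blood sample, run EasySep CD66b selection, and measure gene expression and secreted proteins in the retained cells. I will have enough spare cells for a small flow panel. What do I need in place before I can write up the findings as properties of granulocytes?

A rushed write-up could credit granulocytes with the work of monocytic cells. With this kit and these patients, the retained fraction holds both CD66b-bright granulocytic cells and CD66b-dim CD14⁺ monocytic cells.

I'll therefore Fc-block a few products per group and stain for viability, CD66b, CD14 and CD15. Among live singlets, with monocytes inside my scatter gate, I'll count the CD14⁺ population however faint its CD66b is. If it is large enough to affect my assays, I'll report both proportions and describe the findings as those of a mixture. For claims about granulocytes alone, I'd first try sorting CD66b-high CD14⁻ cells, then reassess composition, recovery and activation.

My benchmate asks, "Do we actually know why monocytes end up on the magnet?"

The cause is unsettled. Probably some express enough CD66b during sepsis to be caught, although attached granulocyte fragments could also explain the dim signal. Either way, their RNA and proteins would enter my assays, so I'm putting CD14 in the panel from the first patient.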